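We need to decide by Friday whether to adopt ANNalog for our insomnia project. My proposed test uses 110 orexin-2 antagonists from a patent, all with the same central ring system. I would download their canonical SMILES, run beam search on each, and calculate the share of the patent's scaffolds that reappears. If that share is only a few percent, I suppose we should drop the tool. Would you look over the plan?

Canonical strings with beam search are the customary choice, but they hide much of what ANNalog, a model trained on randomised, aligned pairs, can recover. Simply writing the common core first roughly doubles beam-search recall. Sampling from those inputs does better again, and forcing the core adds a little more.

1. Locate the central ring system in each compound by substructure search.
2. Loop over random atom orders with RDKit's RenumberAtoms, writing with canonical=False. Save one string that begins with the whole core according to _smilesAtomOutputOrder. Setting the root atom alone does not ensure this.
3. Preload the decoder with the opening core tokens, without fixing any site you want explored.
4. Replace beam search with 5,000 multinomial samples per compound.
5. Score distinct patent Bemis–Murcko scaffolds found over all distinct patent scaffolds, leaving the starting compound's scaffold out of both, and average.

Expect each input to return approaching a quarter of the scaffolds. Base Friday's decision on this version of the test.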